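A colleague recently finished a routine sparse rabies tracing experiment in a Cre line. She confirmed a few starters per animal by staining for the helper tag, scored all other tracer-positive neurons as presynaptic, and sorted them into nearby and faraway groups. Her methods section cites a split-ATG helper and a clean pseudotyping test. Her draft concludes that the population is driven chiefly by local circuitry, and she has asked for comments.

Add a cohort lacking Cre, and subtract its labelling from the nearby counts before drawing this conclusion. The pseudotyping test addresses a different artefact, and the split ATG does not abolish leak. Traces of TVA let tracer enter cells around the needle directly, and because they show no tag, her scoring calls them presynaptic. In sparse tracing they can be as numerous as the real local inputs.

The cohort needs several animals with her virus lots, doses, coordinates, section sampling and, since labelling builds up, her survival time. She should verify that faraway regions are unlabelled and leave her faraway counts unadjusted.

The revised ratio is mean nearby count minus mean control count, all divided by mean faraway count. Resampling animals from both cohorts gives an approximate interval. She should then recalculate each animal using the largest control count, retaining those that fall to zero or below and describing their local label as indistinguishable from background.

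The draft should show raw, control and corrected values. If local dominance disappears on subtraction, the claim must go.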